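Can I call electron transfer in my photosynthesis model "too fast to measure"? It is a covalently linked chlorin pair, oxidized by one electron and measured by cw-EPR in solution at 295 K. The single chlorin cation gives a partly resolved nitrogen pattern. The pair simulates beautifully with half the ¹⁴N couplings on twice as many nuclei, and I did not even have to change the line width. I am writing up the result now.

**Best answer**

The unchanged width is the warning sign. Fast hopping should also average unresolved proton couplings, shrinking their contribution by up to √2. Broadening from a finite rate may be cancelling that narrowing, so your fit establishes neither fast-limit exchange nor negligible protons.

Measure both cations by frozen-solution ¹H ENDOR. If they match, exchange the largest isotropic proton couplings explicitly alongside nitrogen. Refit the monomer's residual width with that model at negligible exchange, to avoid counting protons twice, then fit only the pair's rate. The cancellation is a theoretical inference, so compare fits with and without protons.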